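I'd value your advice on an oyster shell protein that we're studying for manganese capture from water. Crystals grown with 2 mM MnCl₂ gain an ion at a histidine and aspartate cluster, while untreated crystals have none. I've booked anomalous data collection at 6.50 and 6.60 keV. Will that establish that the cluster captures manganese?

It can establish that manganese is present, yet the cluster could hold mostly zinc you never added. Trace zinc generally binds these residues more strongly, and dependence on MnCl₂ does not rule it out.

Extend your booking to 9.60 and 9.70 keV on the same crystal, keeping the dose low. Record fluorescence at about 12 keV and bracket any further metal's edge too. Compare maps using f″(S) × site peak / mean sulfur peak. Jumps at two edges mean shared occupancy. Claim manganese alone only if good data show no competitor jumping.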